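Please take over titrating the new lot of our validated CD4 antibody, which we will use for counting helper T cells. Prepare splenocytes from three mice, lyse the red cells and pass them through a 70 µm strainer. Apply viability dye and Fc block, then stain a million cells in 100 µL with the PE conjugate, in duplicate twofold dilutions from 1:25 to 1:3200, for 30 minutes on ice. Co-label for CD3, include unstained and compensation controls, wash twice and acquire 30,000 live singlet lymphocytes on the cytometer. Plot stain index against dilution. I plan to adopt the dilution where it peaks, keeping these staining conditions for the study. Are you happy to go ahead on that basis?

I picture a T cell leaving the spleen, passing through red cell lysis and a strainer, and then waiting on ice. Does it still display its normal CD4? No enzymatic digestion is described that could clip the epitope, and there is no stimulation to drive internalisation. Brief lysis is generally well tolerated by lymphocytes, and the cold slows membrane traffic. Some cells will die along the way and bind antibody indiscriminately, but the viability dye removes them from the analysis.

From the antibody's side, thirty minutes on ice may not bring binding to equilibrium, and at high dilutions a million cells could deplete the supply. That would matter if the study used a different time, volume or cell number. You are keeping those conditions, so the titration measures the performance you will actually get. Bound antibody should mostly stay put through two washes and routine acquisition.

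Could other cells confuse the result? Fc block limits receptor-mediated binding, while the lymphocyte gate and CD3 label separate helper T cells from CD4-bearing myeloid cells. CD3-positive, CD4-negative cells supply a good internal negative population, and compensation controls deal with spillover. As a rough estimate, 30,000 splenic lymphocytes will include several thousand CD4 T cells, which is ample for a stable median.

I also ask whether the stain index peak could be a poor choice. Too little antibody dims the positives, while too much broadens the negatives, so the peak captures the separation that counting requires. It might fall slightly below saturation, which would matter more for measuring receptor density than for counting a bright, distinct population. The top may be broad, but neighbouring dilutions should then give essentially the same counts, and the 128-fold range is likely to include it.

I am happy to go ahead as planned and adopt the peak dilution under these staining conditions. I am confident that the remaining risk of miscounting helper T cells is small.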